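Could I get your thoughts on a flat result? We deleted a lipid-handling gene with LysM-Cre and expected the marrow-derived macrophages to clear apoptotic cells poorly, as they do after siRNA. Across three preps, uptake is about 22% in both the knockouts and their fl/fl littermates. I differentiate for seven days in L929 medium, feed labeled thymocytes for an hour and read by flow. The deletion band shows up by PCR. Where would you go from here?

My first suspicion is incomplete deletion. A deletion band only shows that some cells recombined, and LysM-Cre can leave plenty of intact allele in cultured macrophages. Measure protein in your day seven cells, or run qPCR with a primer inside the floxed exon. If much remains, try fl/null mice carrying the Cre, or treat fl/fl cultures with TAT-Cre.

Unless the line is already validated in macrophages, compare protein and uptake with wild-type cells too. A floxed allele can sometimes lower protein without Cre, even when qPCR looks normal, leaving both groups impaired. If so, you need a better allele.

If the protein is gone only in the knockouts, the assay may be missing the defect. Lipid-handling genes can matter more for digesting corpses and taking the next one than for the first meal. Try 15, 45 and 90 minutes at about five thymocytes per macrophage, then a second, differently labeled meal after a two-hour rest. Use pHrodo and a cytochalasin D control, since ordinary labels also count bound cells.

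That leaves compensation during differentiation or an off-target siRNA effect. Putting your siRNA into both genotypes separates them neatly. If uptake still falls in cells with no target protein, the effect is off target. If it falls only in controls, the knockouts have probably adapted, and acute deletion in mature macrophages is the better model.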